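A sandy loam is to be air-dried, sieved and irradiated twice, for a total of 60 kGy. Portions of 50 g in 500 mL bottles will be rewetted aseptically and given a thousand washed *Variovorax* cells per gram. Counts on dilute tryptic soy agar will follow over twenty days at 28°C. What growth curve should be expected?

The design assumes that a severe treatment leaves nothing behind, then provides ideal conditions for magnifying anything it does leave. Inactivation is often incomplete, and the residue is easily assigned to another source. Retinal physiologists face this when a drug mixture intended to silence rod and cone signals lets some through, probably at incompletely blocked receptors, and the leftover response invites an unrelated explanation.

Here any residue is alive, and rewetting lets it feed on the organisms that died. A rise to a plateau is plausible whether the inoculant grows, survivors grow, or both. Ten survivors per gram, doubling every twelve hours, would exceed a million by day nine. Late counts may therefore overstate the inoculant, by an amount that the dose cannot predict.

Even two heavy irradiations can leave viable *Deinococcus* in dried soil, so the curve alone is an upper bound. Test the batch by rewetting, incubating and plating at intervals, keeping plates for at least a week. If anything grows, autoclave the moist soil in its bottles for 20 minutes at 123°C and retest. Plate replicate uninoculated bottles through day twenty, and check colony types by strain-specific PCR. With blank controls and confirmed colonies, the curve can be assigned to *Variovorax*.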